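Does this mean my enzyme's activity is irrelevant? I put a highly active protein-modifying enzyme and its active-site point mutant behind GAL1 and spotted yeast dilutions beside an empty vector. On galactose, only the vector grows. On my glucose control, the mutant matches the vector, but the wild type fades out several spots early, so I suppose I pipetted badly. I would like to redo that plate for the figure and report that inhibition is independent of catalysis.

Scoring galactose and using glucose to check loading assumes that the promoter shuts off completely and the mutant is completely inactive. Neither is assured. A trace of potent enzyme can inhibit yeast on glucose, while massive induction can make a barely active mutant inhibitory too. Your glucose plate may hold the real result.

Repeat with several fresh, independent transformants kept in selective glucose medium. Match them at OD600 1.0, spot 4 µL of fivefold dilutions on both sugars, and incubate at 30°C for three to five days. Read glucose first, against the vector. If only wild type is consistently impaired, that supports catalytic dependence even though both constructs fail on galactose. A gap of k spots is roughly a 5^k-fold growth difference.

Confirm by blotting after brief induction that the mutant protein is made. Residual activity is only an inference, since abundant protein can also harm cells noncatalytically. To check, add a second active-site substitution and see whether growth on galactose returns at similar protein levels.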